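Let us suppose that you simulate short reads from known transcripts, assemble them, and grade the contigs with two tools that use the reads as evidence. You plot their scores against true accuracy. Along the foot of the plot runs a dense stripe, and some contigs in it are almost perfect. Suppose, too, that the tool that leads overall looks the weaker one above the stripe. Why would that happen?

The usual approach is to compute one correlation per tool over all contigs, and its flaw is that the stripe can decide the winner without the number telling you so. A large block of bottom-ranked items with mixed accuracy can shift a rank correlation, and it need not shift two tools equally. One can lose about half its correlation while the other hardly moves. We know the reversal for default SOAPdenovo-Trans assemblies, where including the block puts RSEM-eval behind TransRate. For other software, you have to check the size and direction yourself.

Now, why are good contigs down there at all? That part isn't established. Perhaps they are redundant, and a longer contig takes their reads. Perhaps their transcripts are weakly expressed and supply too few reads. You can look for clues. A contig contained in a longer one that got its reads supports the first idea, while unique sequence with a few reads of its own points to the second.

Fortunately, you can do the comparison without knowing. Measure accuracy by finding reciprocal best BLAST hits to the true transcripts and taking the harmonic mean of nucleotide precision and recall. Use your plots to define each stripe. Begin with the minimum for TransRate and zero or less for RSEM-eval, and see whether those fit. Write down your rule and how many contigs it catches.

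Calculate the two Spearman correlations with everything included. Then take out any contig caught by either tool, so that both sit the same exam, and calculate them again. Each time, put an interval on the difference by bootstrapping the same contigs for both tools.

Never show the trimmed result by itself, because you trimmed on the scores you were judging. When ranking and gap hold, report the full result as robust. When either moves, show both and say that the bottom-scored contigs drive the difference.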